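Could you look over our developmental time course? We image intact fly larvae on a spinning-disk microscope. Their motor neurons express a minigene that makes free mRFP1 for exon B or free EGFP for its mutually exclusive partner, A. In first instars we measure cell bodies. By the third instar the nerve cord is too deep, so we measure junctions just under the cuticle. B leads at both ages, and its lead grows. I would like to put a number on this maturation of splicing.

First get both ages from the same compartment, either by imaging young junctions or by dissecting both stages. Terminals can show a stronger bias toward the dominant exon than somata, even with freely diffusing fluorophores, so moving to the junctions could have created your trend. This is known for only one gene, and there is no correction factor to borrow.

Next, make the color-swapped line and image it with matching settings. At each age and site, take R1 as red/green with B red and R2 as green/red with B green. Compare ages using sqrt(R1 × R2), the molar B:A reporter ratio.

Wherever you can reach both ends of one neuron, compute D = log2[(terminal B/A)/(somatic B/A)] per larva and test it two-sided. Matching signs in the two lines point to the exon, while opposite signs point to color. Average the two lines' values to estimate what location alone contributes, and check that it withstands sparser labeling and different background estimates.

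Because fluorophores accumulate over time, confirm any remaining age effect with endogenous RNA.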